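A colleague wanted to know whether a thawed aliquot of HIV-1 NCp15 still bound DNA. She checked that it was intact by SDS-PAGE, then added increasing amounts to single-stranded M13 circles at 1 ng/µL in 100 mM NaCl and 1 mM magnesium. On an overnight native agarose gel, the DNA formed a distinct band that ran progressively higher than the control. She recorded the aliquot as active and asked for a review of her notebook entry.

Accept the entry, and keep scoring this protein by retardation relative to the protein-free lane. Looking only for upward shifts would be misleading with mature NCp7, which near saturation compacts dilute single-stranded circles in magnesium so tightly that they migrate ahead of free DNA. She used intact NCp15, however. This precursor coats the circles without strongly compacting them, so the extra mass and reduced net charge slow them down. A distinct band that climbs with each addition is the expected sign of binding, and it supports her conclusion.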